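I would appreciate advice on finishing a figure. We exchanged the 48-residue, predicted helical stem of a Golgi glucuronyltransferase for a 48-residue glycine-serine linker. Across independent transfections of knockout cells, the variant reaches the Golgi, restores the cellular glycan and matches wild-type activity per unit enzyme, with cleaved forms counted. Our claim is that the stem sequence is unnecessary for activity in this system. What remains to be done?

Go ahead with the figure. Extra lengths become necessary when a flexible linker with a helical stem's residue count loses activity, because excess length could be responsible and a linker about half as long might work. Your replacement already rescues fully, so there is no loss to explain, and another length could not undo that finding. Show localization, cellular glycan and normalized activity beside wild type, and state the expression conditions. Keep the claim as you have worded it, since these assays do not address stability or assembly.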